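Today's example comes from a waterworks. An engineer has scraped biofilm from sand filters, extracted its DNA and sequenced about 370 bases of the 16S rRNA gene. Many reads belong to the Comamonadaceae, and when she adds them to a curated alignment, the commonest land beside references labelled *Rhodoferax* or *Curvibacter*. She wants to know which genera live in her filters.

Why shouldn't she copy those names? Only a few bases distinguish such genera, so slight misalignment among the references can create a false group. Bootstraps won't warn her, and neither will another tree program, because both inherit the alignment. Labels can mislead too: the freshwater tribe Lhab-A2 appears to contain both *Limnohabitans* and relatives of *Polaromonas*.

First, she exports references spanning every candidate group and adds near-full-length sequences from cultured members of all neighbouring genera, including the four I have just named. A misplaced reference cannot join its real relatives if they are missing.

Second, and please underline this, she strips out the gaps and realigns everything, references included, with MAFFT. Correcting the whole alignment against predicted helices is an alternative.

Third, she lets the data select a model, perhaps GTR+Γ+I, and builds maximum likelihood and Bayesian trees.

Fourth, she repeats the analysis with the original alignment, and with every sequence cut to her 370 bases. A believable group stays supported at both lengths after realignment.

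Fifth, she asks whether references sharing a label still form one clade. If they separate, she follows her reads to the appropriate branch.

Sixth, she inspects any diagnostic probe sites that her reads cover. Should she have Lhab-A2 reads, the *Limnohabitans* branch carries the R-BT065 and Rho-BAL47 targets, while the other branch lacks both. A missing R-BT065 target alone does not rule out *Limnohabitans*, since its LimA lineage also lacks it.

Seventh, she names a genus only when stable placement and available signatures agree. Otherwise she gives the family and database label, and she leaves the genus of any Lhab-A4 reads open. Filter ecology comes afterwards.

Her original names may survive all this. We don't know how common such errors are, and evidence from one bacterial group doesn't make curated alignments generally inferior. These checks tell her whether her own names hold.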